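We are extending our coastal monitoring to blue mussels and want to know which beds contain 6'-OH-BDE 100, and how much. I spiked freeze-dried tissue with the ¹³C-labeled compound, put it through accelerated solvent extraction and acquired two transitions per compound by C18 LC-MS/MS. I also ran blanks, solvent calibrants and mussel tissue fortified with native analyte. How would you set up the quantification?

Plan on looking for two peaks per channel. This congener, labeled or not, can convert into an unidentified OH-pentaBDE that comes off the column just ahead of it. Accelerated solvent extraction increases the conversion, so a narrow window based on calibrants could make a contaminated bed look clean. The evidence comes from sediment, so first check your fortified tissue against a calibrant for the earlier peak in both channels.

If it appears, let each injection's labeled trace mark the pair. Keep native peaks only where they align with those markers and have the confirmation transition, even if only the product remains. Flag those product-only cases.

Then total parent and product in each channel and take R = native total/labeled total throughout the batch. Regress calibrant R on the native/labeled concentration ratio. Tissue concentration is [(R − intercept)/slope] × ng of label/g of dry tissue.

The two forms are only assumed to respond alike. Check that the product's proportion agrees between channels, and report your fortified-tissue recoveries from the totals, since some bias may remain.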